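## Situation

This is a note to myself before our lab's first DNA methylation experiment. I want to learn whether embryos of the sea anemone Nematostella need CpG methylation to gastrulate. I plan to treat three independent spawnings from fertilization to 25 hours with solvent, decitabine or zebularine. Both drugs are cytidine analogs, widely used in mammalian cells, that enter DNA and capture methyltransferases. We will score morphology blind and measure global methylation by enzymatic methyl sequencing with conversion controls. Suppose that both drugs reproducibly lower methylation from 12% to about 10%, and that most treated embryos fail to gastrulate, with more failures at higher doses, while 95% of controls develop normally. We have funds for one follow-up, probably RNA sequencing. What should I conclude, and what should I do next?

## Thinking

The score will be the fraction of embryos that fail to gastrulate. Between dosing and that score, the analog enters DNA and traps a methyltransferase on it. Two things follow: free enzyme is depleted, lowering methylation, and a bulky protein is left attached to DNA, obstructing replication. Either could stop development, and the second could do so even if methylation were entirely dispensable.

Scoring bias and a poor batch of eggs are unlikely, given blinding, three spawnings and 95% normal controls. Conversion controls and reproducibility make the methylation decline credible. Agreement between the drugs argues against a quirk of one compound, but cannot exclude damage from the trapping mechanism they share. The dose response is equally uninformative on this point, since more drug means both more lesions and less methylation.

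The size of the decline gives some direction. About five sixths of the methylation remains, yet most embryos fail. A global average could conceal severe loss at crucial sites or in a few cells, so a requirement remains possible. However, rapidly dividing embryos are vulnerable to replication damage, and arrest would itself limit demethylation, which depends on continued replication. Toxicity seems the likelier explanation, though it is unproven.

RNA sequencing would hardly separate the two. Arrested embryos will differ widely from gastrulae whatever stopped them, and a damage signature would not exclude an additional need for methylation. The useful experiment removes methylation without attaching enzyme to DNA covalently. GSK3484862 is known to inhibit mammalian DNMT1 without being incorporated, and unlike a knockdown it should reach maternally supplied protein, although its potency in this animal needs verifying.

For now, the conclusion is only that both analogs disrupt gastrulation while modestly lowering methylation. The remaining funds should go to repeating the experiment with that noncovalent inhibitor, using the same methylation assay to confirm a fall well below 10% before gastrulation. Failure that tracks this loss would support a requirement. Normal gastrulation despite much deeper loss would strongly implicate analog toxicity and show that normal methylation levels are unnecessary for this step.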